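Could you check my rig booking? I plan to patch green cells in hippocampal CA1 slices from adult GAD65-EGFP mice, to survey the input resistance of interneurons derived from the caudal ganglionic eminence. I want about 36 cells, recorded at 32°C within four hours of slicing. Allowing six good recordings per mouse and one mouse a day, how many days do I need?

Slice deterioration is the usual concern, but your four-hour window is comfortable for healthy slices.

Your arithmetic also lets a single label stand for a cell type. That goes wrong when a label is taken beyond the tissues where it was characterised, because unrelated cells may carry it there and swell the tally. In the basolateral amygdala, about a third of this line's green cells appear to be principal neurons. Working there would mean staining for an excitatory marker, identifying each recorded cell and booking half as many days again.

You are recording in hippocampus, however, where the line is known to label mainly the interneurons you want. Target green cells as usual, and book six days for your 36 recordings.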